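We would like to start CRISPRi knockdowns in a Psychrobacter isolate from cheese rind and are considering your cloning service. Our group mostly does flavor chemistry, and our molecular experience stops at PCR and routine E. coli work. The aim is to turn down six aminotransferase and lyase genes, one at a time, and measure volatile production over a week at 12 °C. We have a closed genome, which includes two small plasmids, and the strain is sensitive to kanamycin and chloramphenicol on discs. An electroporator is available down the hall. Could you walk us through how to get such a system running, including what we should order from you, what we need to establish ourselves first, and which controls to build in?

I would use one mobilizable plasmid carrying inducible dCas9 and a guide, but confirm that your isolate maintains the backbone before ordering the full set. Allow roughly three to four months.

1. Establish selection. Plate about 10⁸ cells on kanamycin at 25, 50 and 100 µg/mL, and use the lowest concentration that stays clean. Keep chloramphenicol in reserve.
2. Send us the genome, including both plasmids, and the six gene IDs. These allow checks for restriction systems, plasmid incompatibility, off-target sites and operons, where knockdown also silences downstream genes.
3. Order empty test vectors first, starting with a shuttle carrying a native Psychrobacter replicon unrelated to your two plasmids. RSF1010 and pBBR1 types are alternatives, but pBBR1 can fail to replicate in Psychrobacter. Results with it are mixed, so test it beside the shuttle. If none persists, chromosomal integration is the fallback.
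4. Establish delivery. Mix washed E. coli WM3064 donors 1:1 with your isolate, spot overnight at 20 to 25 °C with 0.3 mM diaminopimelate (DAP), and select on kanamycin without DAP. Confirm purified colonies by PCR and plasmid recovery, then check what fraction stays resistant after a week at 12 °C without antibiotic. Electroporation is worth trying alongside, using cells washed in cold 10% glycerol and 1.8 kV in a 1 mm cuvette.
5. Order a pilot with IPTG-inducible dCas9, a non-targeting guide and guides against one well-expressed target. Test 0, 0.1 and 1 mM IPTG at 12 °C, aiming for at least 80% knockdown by RT-qPCR with normal growth. Poor repression may call for another promoter.
6. Once that works, order three guides per gene, pairing with the non-template strand early in the coding sequence beside an NGG PAM. Keep the best two.

For the volatile experiments, include wild type, the induced non-targeting strain, uninduced cultures and sterile medium, with at least three biological replicates. Induce during preculture so that existing enzyme is diluted out, normalize to biomass, and check knockdown and plasmid retention on day seven.

Aminotransferases often overlap in substrate range, so a good knockdown may barely change the volatiles. Ask for a design that accepts a second guide, so you can test pairs later.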